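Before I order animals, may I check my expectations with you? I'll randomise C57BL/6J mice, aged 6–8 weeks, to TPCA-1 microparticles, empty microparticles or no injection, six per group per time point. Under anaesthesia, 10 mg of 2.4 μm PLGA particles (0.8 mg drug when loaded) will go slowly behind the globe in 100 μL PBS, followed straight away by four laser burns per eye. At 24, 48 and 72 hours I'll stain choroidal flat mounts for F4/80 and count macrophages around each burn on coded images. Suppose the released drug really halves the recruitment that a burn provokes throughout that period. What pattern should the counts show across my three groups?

You should see similar, high counts in the uninjected and empty-particle groups, and roughly half as many macrophages around each burn in the TPCA-1 group. Counts will probably climb from 24 hours towards a peak at about 48 to 72 hours, so the absolute gap should widen as recruitment builds. F4/80 also labels resident macrophages, which may leave the treated count a little above half, especially early on.

The injection volume makes me pause, because 100 μL is several times the volume of a mouse eye. Could it injure the retina enough to alter the burn response? That would take a punctured globe or pressure sustained long enough to compromise blood flow. A slow injection goes outside the sclera, where the fluid spreads through loose tissue and is absorbed, leaving only about 8 μL of polymer. I'd expect temporary bulging, but nothing enters the subretinal space to lift the retina, and the particles are too large to cross the sclera. The burn remains by far the strongest stimulus where you're counting. Both particle groups also get the same injection, so it wouldn't create a twofold difference between them.

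I'd therefore order the animals as planned. Average the burns to give one value per mouse, and make loaded versus empty particles your main comparison. As an illustration, if both controls recruit about 60 cells per burn, the treated mice should recruit about 30.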